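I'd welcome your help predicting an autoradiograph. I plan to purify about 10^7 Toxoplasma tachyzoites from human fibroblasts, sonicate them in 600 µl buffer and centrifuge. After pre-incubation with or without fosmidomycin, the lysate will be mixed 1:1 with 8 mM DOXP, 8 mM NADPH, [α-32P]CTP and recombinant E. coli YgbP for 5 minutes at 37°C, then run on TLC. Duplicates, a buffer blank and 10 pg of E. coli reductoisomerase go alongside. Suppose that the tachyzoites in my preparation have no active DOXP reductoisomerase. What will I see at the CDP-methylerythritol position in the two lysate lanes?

This is a coupled assay. Reductoisomerase uses NADPH to convert DOXP into methylerythritol phosphate (MEP), and YgbP then joins MEP to the CMP portion of CTP, retaining the alpha phosphate label. Radioactive CDP-methylerythritol can form only if something supplies MEP.

The main question is whether anything else in the lysate could do so. Purified tachyzoites usually carry some fibroblast material, but human cells make isoprenoids through the mevalonate pathway and have no DOXP reductoisomerase, so that carryover cannot generate the product. Parasites lacking the activity would also have no appreciable MEP pool to contribute. Any trace of reductoisomerase in the recombinant YgbP would appear equally in the buffer blank.

Without MEP, YgbP has nothing to transfer the label to, and fosmidomycin has no reaction to inhibit. You will still see a strong signal from unused CTP, and perhaps labelled CDP, CMP or phosphate from lysate enzymes, at their own positions. The E. coli reductoisomerase lane should show the product spot, marking where to look and confirming that the coupling reaction works.

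At the CDP-methylerythritol position, both lysate lanes will therefore look like the buffer blank, with no spot above background and no difference with or without fosmidomycin.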